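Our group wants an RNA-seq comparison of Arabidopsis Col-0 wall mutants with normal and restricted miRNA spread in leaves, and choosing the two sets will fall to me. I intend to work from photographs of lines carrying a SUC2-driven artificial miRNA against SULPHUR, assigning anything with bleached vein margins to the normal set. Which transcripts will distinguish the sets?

My "normal" set rests entirely on SUC2 halos. Those survive, smaller but clear, in *pmr5* and *pmr6*, so I could put movement mutants among my controls and blur the expression contrast.

I'll reclassify the lines using the same miRNA driven from epidermal ATML1, looking for blades that partly regain their green. Where miRNA abundance is low, I'll divide the mesophyll level by the epidermal level before dropping the line, because a ratio under the parent's points to restricted spread. Library preparation will wait until I've assigned the groups this way.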